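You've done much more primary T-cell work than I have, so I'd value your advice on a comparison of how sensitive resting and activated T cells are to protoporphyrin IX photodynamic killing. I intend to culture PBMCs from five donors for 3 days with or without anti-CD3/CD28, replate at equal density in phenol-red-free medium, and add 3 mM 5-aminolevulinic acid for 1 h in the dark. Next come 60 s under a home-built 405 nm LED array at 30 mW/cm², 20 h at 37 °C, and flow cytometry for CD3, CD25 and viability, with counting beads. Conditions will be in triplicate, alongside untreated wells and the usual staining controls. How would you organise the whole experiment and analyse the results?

Aminolevulinic acid bypasses the regulated first step of haem synthesis, so cells accumulate protoporphyrin IX, which absorbs strongly at 405 nm and generates singlet oxygen. Activated T cells generally make much more of it, so I'd expect them to be more sensitive.

Could the light kill by itself? Your dose is 30 mW/cm² for 60 seconds, or 1.8 J/cm². Even if it were all absorbed in a few millimetres of medium, that would give only about a degree of warming, and most passes straight through. Killing through endogenous pigments generally takes tens of J/cm² or more. So I wouldn't expect light alone to contribute appreciably, and I'd keep your exposure.

For each donor, I'd split resting and activated cells into the usual four conditions: untreated, drug only, light only and both. Put the dark conditions on a separate, foil-wrapped plate that gets the same handling. Process each donor's resting and activated cells together, mix their positions under the array, and keep medium, serum, volume and loading time identical. Work in dim light once the drug is added.

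At 20 hours, collect everything in each well, add the beads and calculate absolute numbers of live CD3-positive singlets. Use a generous scatter gate so that blasts are included. Counts matter because killed cells can disintegrate and vanish from a viability percentage. I'd use CD25 to confirm activation, but define the groups by their culture treatment.

Then divide each treated count by the untreated count for the same donor and activation state, which allows for their different baseline growth and death. Average the triplicates, giving you five independent pairs. Compare log surviving fractions with a paired t-test, and plot every donor alongside the mean ratio and its confidence interval. Consistently lower survival in activated cultures would show that they are more sensitive to this photodynamic regimen.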